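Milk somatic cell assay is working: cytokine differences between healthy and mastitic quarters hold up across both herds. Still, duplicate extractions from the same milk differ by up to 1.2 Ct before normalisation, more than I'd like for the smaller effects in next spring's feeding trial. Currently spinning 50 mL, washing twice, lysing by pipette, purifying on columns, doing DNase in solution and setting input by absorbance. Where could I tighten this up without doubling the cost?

My first change would be to set input with a fluorescent RNA assay such as Qubit or RiboGreen. Equal input should cancel differences in yield, so your spread suggests that absorbance is misreading the RNA, or that something is inhibiting reverse transcription. Milk extracts are often dilute enough for digested DNA and other carryover to distort A260.

Before buying anything, check the duplicates after normalisation. If targets and references shift together and ΔCt agrees within about 0.3 to 0.5 cycles, much of the problem is already cancelling out.

Otherwise, I'd work through these in order:

- DNase carryover can impair reverse transcription, and heating RNA with magnesium damages it. Try a 15 minute on-column digest instead, keeping it if the no-RT controls stay clean.
- Pipette lysis can be uneven, particularly with large mastitic pellets. Cap input at about five million cells, use 600 µL of lysis buffer with reducing agent, and pass it through a 20 gauge needle five to ten times.
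- Fat and casein interfere with recovery. Mix the milk gently before splitting, spin at about 1,000 g for 15 minutes at 4 °C, remove the cream and wipe the tube wall. Move the pellet to a clean tube and wash in cold PBS with 0.5 mM EDTA.

To locate the variation quickly, take your worst few pairs, remeasure them by fluorescence and run duplicate RTs at normal and fivefold lower input. A concentration mismatch that tracks the Ct gap implicates absorbance, while a dilution shift well short of 2.3 cycles suggests inhibition. Disagreement between duplicate RTs puts the problem after extraction. If fatty samples remain troublesome, use TRIzol and chloroform before the column.

For the trial, normalise to two or three validated reference genes, sample at the same point in milking and process each cow's time points together. Once technical scatter is well below the variation between cows, extra animals will help more than duplicate extractions.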